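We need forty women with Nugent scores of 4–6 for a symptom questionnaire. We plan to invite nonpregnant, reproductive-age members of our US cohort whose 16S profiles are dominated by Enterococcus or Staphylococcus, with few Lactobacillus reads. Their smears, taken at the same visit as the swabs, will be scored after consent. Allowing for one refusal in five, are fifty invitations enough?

Drift between swab and smear can be set aside, since they come from one visit. Your total, however, assumes that a label from one test guarantees a category on another. For specimens a scale wasn't made for, that assumption can fail wholesale, taking any recruitment estimate with it.

Your fifty presumes that every consenting woman scores 4–6, as the points for absent lactobacilli would suggest. Expect to fall well short.

Enterococcus- and Staphylococcus-dominated communities most often score 0–3. Why is unsettled, but depleted Lactobacillus reads do not reliably bring a higher score.

Before fixing the number, tabulate blinded scores against reference-assigned subtypes in whatever paired material you can get, counting each woman once and separating IV-C2 and IV-C4 from other IV-C types. Find the fraction scoring 4–6 in the subtypes you would invite, and divide fifty by it. Leave a generous margin, and widen recruitment to subtypes with a better observed yield.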